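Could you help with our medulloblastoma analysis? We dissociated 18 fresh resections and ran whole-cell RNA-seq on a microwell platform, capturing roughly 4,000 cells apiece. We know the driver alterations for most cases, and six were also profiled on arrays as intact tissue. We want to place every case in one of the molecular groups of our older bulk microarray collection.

Classify each case from its malignant cells alone. Although the arrays measured intact tissue, dissociation recovers cell types unevenly, so adding everything together gives a different mixture. Surplus myeloid cells can then drag a case toward immune-rich arrays from another group.

1. Find malignant cells using lineage markers and inferred chromosome gains and losses. Set aside immune, vascular and normal brain cells.
2. Add up raw malignant counts for each case and note the malignant fraction. Make an all-cell total as a comparator.
3. Quantile-normalize each set to the arrays' log-scale distribution, then remove gene-wise platform offsets while accounting for driver genotype.
4. Take the genes that defined the groups, center them as in the reference, and project into its fixed embedding. Read labels from neighboring arrays.
5. Where the two versions conflict, prefer the malignant-cell label and look at which normal population was plentiful.

Experience varies between laboratories, and this needs validating for medulloblastoma on your platform. See which version lands nearer its own array in your six paired cases, and confirm group markers.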